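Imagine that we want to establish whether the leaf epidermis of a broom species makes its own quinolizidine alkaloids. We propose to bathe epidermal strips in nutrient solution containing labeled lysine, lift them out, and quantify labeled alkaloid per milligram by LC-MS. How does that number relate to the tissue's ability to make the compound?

An extract records what remains at harvest, so for labeled product:

amount found = amount made + amount imported − amount lost.

Isolation removes import from neighbors. Labeled product in a mesophyll-free strip therefore demonstrates synthesis. A value near zero, however, fits either little synthesis or synthesis canceled by loss.

The loss term can be large. Narrow-leafed lupin peels lose nearly all their alkaloids within six hours in B5 feeding medium, by a route that is not established. For broom this is a possibility to check, by measuring unlabeled alkaloid in immediately frozen and incubated halves, spent medium and a medium blank.

To remove strip incubation from the measurement, labeling must precede separation. That order works for lupanine in lupin, though it is not proven superior. It also restores the import term, so independent evidence of the source is needed.

The design follows. Feed whole leaves through the petiole, peel at successive times, freeze both fractions immediately and compare their labeling. Then confirm the source with biosynthetic gene expression and mass spectrometry imaging.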